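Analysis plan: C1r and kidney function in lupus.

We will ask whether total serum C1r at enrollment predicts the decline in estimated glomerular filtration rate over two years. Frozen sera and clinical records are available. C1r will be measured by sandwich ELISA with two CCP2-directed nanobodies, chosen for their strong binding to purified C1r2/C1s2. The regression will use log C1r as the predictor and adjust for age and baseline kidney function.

Before modeling, we will obtain concentrations from sera diluted 1:100, and further as needed, in PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA. Standards will receive identical treatment. Serum C1r resides in calcium-dependent C1, where these epitopes are probably concealed, and neither strong binding nor dilution guarantees access. Without chelation, our predictor could be mostly background noise. Because quantitative recovery is unproven, we will fit the regression only after comparing aliquots with and without EDTA, confirming that more EDTA adds no signal, and checking agreement across dilutions.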